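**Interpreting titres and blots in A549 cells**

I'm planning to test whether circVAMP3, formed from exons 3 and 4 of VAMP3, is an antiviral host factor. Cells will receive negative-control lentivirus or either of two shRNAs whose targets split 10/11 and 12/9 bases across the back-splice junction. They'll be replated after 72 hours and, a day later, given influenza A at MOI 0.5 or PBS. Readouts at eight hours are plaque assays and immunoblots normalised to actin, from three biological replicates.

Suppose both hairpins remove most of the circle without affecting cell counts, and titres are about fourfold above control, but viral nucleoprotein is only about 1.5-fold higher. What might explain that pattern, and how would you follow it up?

Your two readouts measure different things. The blot reports accumulated nucleoprotein (NP), whereas plaques count infectious particles that have completed assembly and release. NP is abundant and need not limit output, and at eight hours release is still rising steeply. A modest head start in replication could therefore give 1.5-fold more NP and fourfold more virus.

If this result misled you despite normal controls, one unseen cause could be loss of linear VAMP3, which encodes a trafficking protein. However, each hairpin matches only 9 to 12 contiguous bases at either exon end in the linear message, too few for efficient cleavage. Seed-mediated repression is possible, but it is usually modest and the shifted hairpins have different seeds. Both producing the same fourfold effect that way is unlikely, and you can confirm linear VAMP3 levels in the RNA used to measure knockdown.

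The blot could also compress the difference, because NP and actin signals saturate readily. A lysate dilution series would show whether 1.5-fold is an underestimate. That would affect which stage you suspect, but would leave the titre result intact.

I would read the pattern as good evidence that circVAMP3 restricts infectious virus production in these cells. The likeliest explanation is a modest effect on viral RNA synthesis or protein function that is magnified in early yield. An additional effect on export, assembly or release is possible, but the mismatch alone doesn't establish one.

Follow up with rescue by a hairpin-resistant circle, alongside a construct that cannot circularise. Then run a time course of viral mRNA, cRNA and vRNA, NP, M1 and titre, with NP staining to count infected cells and assess nuclear export. Earlier RNA accumulation would point to entry or replication, whereas similar RNA with more released virus would point to a late step. Supernatant genomes per plaque would separate particle number from infectivity.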